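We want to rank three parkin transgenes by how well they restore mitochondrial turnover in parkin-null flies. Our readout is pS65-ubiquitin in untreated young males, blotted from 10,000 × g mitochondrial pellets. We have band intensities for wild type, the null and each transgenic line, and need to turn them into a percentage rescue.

Percentage rescue is 100 × (null − transgenic)/(null − wild type). Each pellet reading equals rT, where T is total pS65-ubiquitin and r is the proportion recovered. Recovery cancels only if all genotypes share it.

In nulls, the mark sits on swollen, disrupted mitochondria that probably sediment abnormally. Their r is therefore low, the denominator shrinks, and the scores become unreliable.

So measure T directly. Bead-beat whole flies in cold RIPA with protease and phosphatase inhibitors before any spin. Blot the cleared lysate, normalise to total protein, and enter those values in the formula.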